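Two cysteines can lie side by side within a folded protein and remain unbonded after days in peroxide, although exposed pairs react readily. The surrounding fold probably denies the oxidant entry, so waiting achieves little.

Time also fails to rescue protein clumped onto silica beads for mass spectrometry. A night with trypsin at room temperature identifies fewer proteins than a short, hot digestion with heat-stable trypsin, possibly because the cool clumps remain inaccessible. In each case, contact with the target seems to set the yield.

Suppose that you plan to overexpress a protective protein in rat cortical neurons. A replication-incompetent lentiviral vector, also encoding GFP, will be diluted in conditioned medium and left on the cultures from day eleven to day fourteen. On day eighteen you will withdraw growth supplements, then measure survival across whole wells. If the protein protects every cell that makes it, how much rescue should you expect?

Three days is a long exposure, but it offers no assurance of reaching something enclosed. Like the fold and the clump, the hyaluronan-rich matrix around maturing neurons probably screens its contents, here from the vector. Expect only partial rescue, since untransduced neurons remain vulnerable. A fully effective protein could be written off as mediocre.

Living cells rule out the harsh treatments used on purified protein. Use hyaluronidase, which at 10–30 U/mL increases neuronal transduction with no detectable rise in death under normal culture conditions.

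1. On the day, dissolve bovine testicular hyaluronidase at 90 U/mL in complete medium.
2. Reduce each well to 300 µL, less the vector volume. Add 150 µL of warm stock, then the vector, treating control-vector wells identically.
3. Leave both on for at least 48 hours.
4. After seven days, score GFP among NeuN-positive cells in sister wells, and interpret rescue against that fraction.
5. Test supplement withdrawal with and without enzyme, and lower or omit the dose if it affects survival.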